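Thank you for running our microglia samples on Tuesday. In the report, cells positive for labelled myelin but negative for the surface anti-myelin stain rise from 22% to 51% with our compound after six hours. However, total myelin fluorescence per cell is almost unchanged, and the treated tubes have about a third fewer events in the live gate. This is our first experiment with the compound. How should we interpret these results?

I would not yet read this as increased uptake. More cells score as internal-only, but they carry no more myelin on average, and the live population has changed. There are three main possibilities:

1. There is less surface myelin or weaker surface staining. Cells with both internal and surface myelin would then move into your gate without eating more. Check whether double-positive cells fell while the total myelin-positive percentage stayed steady. That could reflect reduced binding, antibody interference or more complete engulfment.
2. The compound is killing or detaching some cells. Losing a third could raise 22% to about 33% at most, so this cannot explain everything. Check the dead-cell fraction and whether equal volumes were acquired.
3. More cells really are taking up myelin, but each holds less or degrades it faster. An earlier time point would help reveal this.

Next, run vehicle and three concentrations, such as the current dose, a third and a tenth, at one and six hours. Collect floating cells too, and add counting beads. Include compound without myelin to check toxicity and fluorescence, and a 4 °C binding control with and without compound to test the surface stain.

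An increase at a dose that preserves cell numbers, confirmed by confocal imaging or pHrodo-labelled myelin across three independent preparations, would be convincing.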